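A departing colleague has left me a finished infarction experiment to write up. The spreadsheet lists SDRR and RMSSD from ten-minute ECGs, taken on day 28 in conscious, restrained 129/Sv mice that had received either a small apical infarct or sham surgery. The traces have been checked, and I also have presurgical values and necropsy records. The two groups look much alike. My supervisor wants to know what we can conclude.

The usual approach is to compare the groups and take the answer at face value, and its flaw is that animals with little starting variability can give a false negative. That happens with restrained C57BL/6 mice. Their F1 hybrids with 129/Sv have three to four times more and can show a fall of around 60–80%, though about half die after infarction.

These mice are 129/Sv, a background that also keeps high variability under restraint, so that explanation does not apply. Since not every lab sees the same strain pattern, I will check the presurgical values as I prepare the baseline table.

I will go ahead normally, comparing each log-transformed readout by Welch's t-test and reporting the infarct-to-sham ratio with its 95% confidence interval. If the interval includes one, I will write that we detected no reduction among day-28 survivors and state how large a reduction remains plausible. I will also list the deaths, including any ventricular ruptures, to which this background is prone. I see no reason to repeat the work in another strain.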